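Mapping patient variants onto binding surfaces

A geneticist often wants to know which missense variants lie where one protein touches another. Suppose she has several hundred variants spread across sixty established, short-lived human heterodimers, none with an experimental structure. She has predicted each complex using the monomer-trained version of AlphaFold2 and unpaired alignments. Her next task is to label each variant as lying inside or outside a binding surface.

The labels depend on correct docking, which she should judge by interface energy. Even interface pLDDT, though good at recognising excellent models, separates moderately accurate poses from wrong ones less cleanly. She should relieve clashes with Rosetta FastRelax, holding backbone and side chains under unramped coordinate constraints, and then calculate cross-interface energy in InterfaceAnalyzer with REF15. Variants are mapped onto models scoring about −16 Rosetta units or below, and the others remain unassigned. Because experience differs between laboratories, she should first verify both the threshold and energy's advantage on comparable known structures.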